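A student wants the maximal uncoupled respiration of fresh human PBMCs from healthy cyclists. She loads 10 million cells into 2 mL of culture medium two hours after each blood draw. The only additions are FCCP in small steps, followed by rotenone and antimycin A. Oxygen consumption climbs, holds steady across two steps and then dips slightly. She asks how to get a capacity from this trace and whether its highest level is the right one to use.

A hasty reading of the raw maximum would wrongly count oxygen consumed outside the respiratory chain. At FCCP concentration u, the measured rate is J(u) = M(u) + R, where M is respiratory chain activity and R is the residual rate.

FCCP relieves the back pressure of the proton gradient, so M rises until electron transfer or fuel supply limits it. Excess FCCP then inhibits respiration. Rotenone and antimycin A remove M, leaving R. Uncoupled capacity is therefore E = maximum J − R.

Could the maximum itself mislead? It does when digitonin is titrated into PBMCs with succinate and ADP. The peak dose of detergent later depresses E below ADP-stimulated capacity, so that dose must instead come from full runs where the two capacities agree and stay high. Her cells, however, receive no digitonin. They are intact, and there is no permeabilization to calibrate.

She should proceed as usual. The plateau and dip show that she bracketed the FCCP optimum, so she takes the plateau, subtracts R and expresses the result per million cells.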